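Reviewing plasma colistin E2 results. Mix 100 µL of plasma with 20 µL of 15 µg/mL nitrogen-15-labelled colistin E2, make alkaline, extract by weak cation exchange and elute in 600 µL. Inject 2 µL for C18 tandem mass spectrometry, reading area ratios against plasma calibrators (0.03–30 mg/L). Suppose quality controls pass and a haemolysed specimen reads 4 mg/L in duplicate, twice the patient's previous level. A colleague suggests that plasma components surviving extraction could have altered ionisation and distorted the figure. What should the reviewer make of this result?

I'll start with what the instrument measures, which is the ratio of two ion signals at colistin E2's retention time. The spike supplies 0.3 µg of labelled standard per 100 µL of plasma, equivalent to 3 mg/L, so 4 mg/L means a ratio of roughly 1.3, comfortably within the calibration.

Haemolysis adds haem, protein and membrane lipids, and some could survive extraction and alter ionisation. But nitrogen-15 labelling leaves retention and chemistry essentially unchanged, so analyte and standard enter the source together and are affected alike. If suppression halved one signal, it would halve the other. To double the result, the matrix would have to discriminate twofold between them, and I see no plausible way for it to do so. Because the standard goes in before extraction, it also covers recovery losses.

Could something else supply the signal? With no colistin present, I'd expect a labelled peak and an essentially empty analyte channel, since enhancement cannot amplify an absent compound. If the true level were still 2 mg/L, an interferent would have to survive cation exchange, co-elute, match both precursor and fragment masses, and contribute another 2 mg/L of signal, nearly seventy times the lowest calibrator. That is very unlikely for red-cell material. The duplicates and ordinary QCs wouldn't exclude a specimen-specific bias, so my confidence rests mainly on the internal standard and this selectivity.

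I would accept 4 mg/L as the concentration in the specimen, after the usual look at peak shape and internal-standard response, and note the haemolysis. Altered ionisation does not credibly explain the doubling. To interpret the rise, I'd look at dose, sampling time and renal function, and, if the patient receives the methanesulphonate prodrug, confirm that the sample was promptly chilled.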